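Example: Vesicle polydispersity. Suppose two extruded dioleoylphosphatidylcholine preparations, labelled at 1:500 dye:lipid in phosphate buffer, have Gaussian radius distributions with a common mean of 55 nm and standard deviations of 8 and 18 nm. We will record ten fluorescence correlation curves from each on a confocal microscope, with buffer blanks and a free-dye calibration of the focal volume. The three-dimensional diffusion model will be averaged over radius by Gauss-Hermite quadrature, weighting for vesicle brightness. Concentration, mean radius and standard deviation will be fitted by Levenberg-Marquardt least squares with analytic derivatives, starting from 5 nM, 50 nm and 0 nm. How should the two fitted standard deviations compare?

Both fitted standard deviations should stay at 0 nm, unless the solver stops with a singular-matrix error. The starting value prevents the fit from recovering the real difference.

The quadrature evaluates the model at radii R + √2σx, where the nodes x come in equally weighted positive and negative pairs. The model is therefore an even function of σ, including its brightness weighting, and its analytic derivative with respect to σ vanishes at zero. Levenberg-Marquardt sees a zero column in the Jacobian and adjusts only concentration and mean radius. Rounding error might occasionally free σ, but cannot be relied on.

The broader sample will instead appear to contain larger vesicles. Each vesicle contributes as its brightness squared, which scales as the fourth power of radius, so the fitted radii will be roughly 60 and 70 nm. The curves may still look well fitted.

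Start σ at several nonzero values, such as 5, 10 and 20 nm. Because mean and width trade off strongly, constrain the mean independently before comparing the widths.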